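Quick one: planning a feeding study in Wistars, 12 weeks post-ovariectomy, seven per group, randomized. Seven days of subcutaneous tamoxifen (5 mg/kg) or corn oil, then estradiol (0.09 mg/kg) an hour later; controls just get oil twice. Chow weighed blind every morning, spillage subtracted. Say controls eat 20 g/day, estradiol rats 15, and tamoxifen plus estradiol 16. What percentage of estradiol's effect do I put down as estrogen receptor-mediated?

The tempting calculation is that estradiol removes 5 g/day and tamoxifen restores 1 g, making 20% receptor-mediated. Suppose that answer turned out wrong even though the oil controls ate normally, estradiol worked and the weighing was accurate. The step none of those checks can see is the assumption that tamoxifen blocks the receptor while doing nothing to feeding itself.

That assumption is very likely to fail here. Tamoxifen is a selective estrogen receptor modulator, and whether it opposes or mimics estradiol depends on the tissue and endpoint. On food intake and body weight in ovariectomised rats, it largely mimics estradiol. Your animals have very little endogenous estrogen to oppose, and a week at 5 mg/kg should be ample to suppress eating.

The effect needn't be extreme to overturn your calculation. If tamoxifen alone brought intake to 16 g/day, estradiol would be adding nothing in its presence, which is compatible with complete receptor occupancy by a partial agonist. If tamoxifen alone left intake at 20, the same combined result would mean little blockade. Your three groups cannot distinguish these cases, and I would expect something much nearer the first. Even the second could reflect incomplete antagonism, so it would not establish a receptor-independent route.

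I wouldn't put down any percentage from these data. The 20% figure would probably be a severe underestimate, since estradiol's suppression of feeding is largely mediated by estrogen receptors, particularly ERα. Add a tamoxifen-plus-oil group and compare estradiol's effect with and without tamoxifen. Expect that group to eat well below the controls, which will expose the problem but still won't give a clean fraction. To test receptor dependence, use a pure antagonist such as fulvestrant, with its own antagonist-only group and delivery that ensures brain exposure, for example into the cerebral ventricles.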